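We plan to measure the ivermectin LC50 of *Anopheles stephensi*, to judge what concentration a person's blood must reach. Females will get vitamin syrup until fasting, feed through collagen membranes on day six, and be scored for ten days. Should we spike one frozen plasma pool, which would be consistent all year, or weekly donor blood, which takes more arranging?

The pool buys consistency by replacing the material you want to draw conclusions about. Such replacements can change a treatment's potency even when untreated animals feed and survive normally.

With ivermectin, plasma kills fewer *An. dirus* than equally dosed whole blood, yet more *An. minimus*. The reversal is unexplained, so I suspect a bias in *An. stephensi* but can't give its direction. Your target could be too high or too low. Prolonged vitamins are also suspect, because they inflate the *An. dirus* LC50.

Choose the donor blood, use it fresh, and borrow no correction from another species. Give 5% multivitamin syrup in 5% sucrose for the first 48 hours after emergence only, then 10% sucrose. In those two species this seems to help control survival with little effect on the LC50. Check that in yours by including sucrose-only females from the same cohort in the first run.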